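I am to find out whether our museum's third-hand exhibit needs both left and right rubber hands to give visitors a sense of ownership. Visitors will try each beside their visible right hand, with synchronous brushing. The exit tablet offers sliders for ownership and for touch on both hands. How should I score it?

One overall number would merge two sensations, and a steady component can drown a changing one. I remember that newly made fat in trypanosome parasites can escape detection by carbon-13 labelling, probably because so much unlabelled fat surrounds it.

My unlabelled fat would be the touch slider. The evidence is thin, but with the real hand in view, double touch seems to survive a wrong-sided model while ownership falls. Blending them could persuade me that one model serves either hand equally well.

So I will judge side on ownership alone, asking whether the rubber hand felt like the visitor's own. I will counterbalance order, start with about 25 visitors, and run a paired t-test on that slider, keeping touch in its own column.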